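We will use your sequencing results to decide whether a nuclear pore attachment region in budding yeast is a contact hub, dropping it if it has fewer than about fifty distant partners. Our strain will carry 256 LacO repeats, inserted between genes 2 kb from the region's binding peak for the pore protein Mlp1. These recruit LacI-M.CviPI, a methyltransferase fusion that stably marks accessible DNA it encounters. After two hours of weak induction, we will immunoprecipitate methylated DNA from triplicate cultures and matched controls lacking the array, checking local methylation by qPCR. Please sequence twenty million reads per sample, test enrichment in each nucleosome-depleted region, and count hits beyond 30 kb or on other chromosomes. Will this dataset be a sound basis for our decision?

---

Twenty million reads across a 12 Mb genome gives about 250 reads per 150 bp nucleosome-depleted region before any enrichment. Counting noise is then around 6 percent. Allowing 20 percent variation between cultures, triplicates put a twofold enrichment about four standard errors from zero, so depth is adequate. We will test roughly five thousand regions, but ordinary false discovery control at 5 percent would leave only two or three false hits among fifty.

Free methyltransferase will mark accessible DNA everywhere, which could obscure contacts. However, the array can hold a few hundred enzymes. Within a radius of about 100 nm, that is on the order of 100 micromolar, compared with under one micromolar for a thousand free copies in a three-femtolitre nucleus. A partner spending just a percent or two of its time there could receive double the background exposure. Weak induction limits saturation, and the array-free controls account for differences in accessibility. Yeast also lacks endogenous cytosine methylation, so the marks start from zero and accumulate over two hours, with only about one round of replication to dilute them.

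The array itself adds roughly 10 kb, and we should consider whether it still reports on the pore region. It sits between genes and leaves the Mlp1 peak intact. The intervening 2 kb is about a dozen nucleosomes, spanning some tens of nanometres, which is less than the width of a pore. Yet our concentration estimate has another consequence. A sphere of radius 100 nm fills only about a thousandth of the nucleus, so collecting fifty partners probably requires movement, either theirs or the array's. Does pinning the array beside a pore remove too much of it?

These numbers raise the doubt but cannot resolve it, and here we must rely on what has been found experimentally. An array about 2 kb from the anchor usually returns a few dozen distant hits at most, even where one 6–9 kb out would comfortably pass our cutoff. Reduced mobility remains an interpretation, and the pattern is not widely tested. Nearby contacts hold up regardless, so good local qPCR would give us false reassurance.

We should not drop the region on this dataset, because a false negative is quite likely. We should build a second viewpoint about 7–9 kb from the peak, clear of other Mlp1 sites, sequence it alongside the first, and base the decision on its count.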